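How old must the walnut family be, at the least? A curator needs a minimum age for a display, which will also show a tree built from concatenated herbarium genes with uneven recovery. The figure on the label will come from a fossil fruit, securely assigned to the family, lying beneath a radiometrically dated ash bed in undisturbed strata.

Molecular ages are calculated from branch lengths, so filtering, alignment and clock settings deserve checking even when a tree's shape holds steady. This figure, however, comes from rock.

The family existed before its fruit was buried, and the fruit was buried before the ash fell. Therefore family age ≥ fossil age ≥ ash age. No term depends on the sequences, and re-dating the gene tree could change none of them. The curator should take the ash date, allow for its radiometric uncertainty, and label the family as at least that old.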